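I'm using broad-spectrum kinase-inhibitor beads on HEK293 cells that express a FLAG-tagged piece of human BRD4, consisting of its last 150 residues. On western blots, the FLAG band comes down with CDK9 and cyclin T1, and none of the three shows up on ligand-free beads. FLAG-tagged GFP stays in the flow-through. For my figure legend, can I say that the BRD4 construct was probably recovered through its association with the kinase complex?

Yes, that is the sensible reading for this construct.

The time to doubt a partner explanation is when the recovered protein has bromodomains. A variety of kinase inhibitors can sit in their acetyl-lysine pockets, so full-length BRD4 enriched together with BRD2 and BRD3 should be treated as a putative direct binder until competition has been done, even if CDK9 is on the same beads.

Your construct, however, consists of the last 150 residues. Both bromodomains lie in the N-terminal part of BRD4, so it has neither pocket to offer the ligand. What it does contain is the C-terminal motif that recruits CDK9-cyclin T. Your beads retain that complex, and your controls argue against sticking to the matrix or capture through the tag.

Go ahead with "The BRD4 C-terminal fragment was recovered with CDK9 and cyclin T1, consistent with indirect capture through the kinase complex." You don't need a BET inhibitor series or pocket mutants to support that sentence. Just keep the claim to the fragment you blotted.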